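Let a burdened population multiply, and it fills with members that have dodged the burden. Take yeast with a heat-sensitive DNA ligase. Deleting another gene can seem to cure them, when in fact they have regained the unstable enzyme, possibly through a compensating mutation favoured while the strain was being grown.

Or take cultured cells given a gene editor using the chemical carrier polyethylenimine. The edited proportion can slide with passaging, probably because the successfully edited cells were also the most heavily poisoned. In each case, what you eventually examine differs from what you first made.

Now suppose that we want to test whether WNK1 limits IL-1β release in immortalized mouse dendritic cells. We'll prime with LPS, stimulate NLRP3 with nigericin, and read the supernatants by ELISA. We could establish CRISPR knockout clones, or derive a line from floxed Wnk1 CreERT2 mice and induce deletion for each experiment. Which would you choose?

Ask how long each route makes cells live with the loss. Cloning takes weeks. Macrophages without WNK1 lose more chloride and potassium, which encourages NLRP3 activation and probably kills immortalized nulls. Our dendritic nulls might vanish like the poisoned cells, and a rare survivor might resemble the yeast, having escaped through a weakened inflammasome. We would then underestimate how much WNK1 restrains release.

In macrophage lines, stable knockout appears to be selected against unless NLRP3, ASC or caspase-1 is missing, and our readout needs all three. So take the inducible route. Expand first, add 4-hydroxytamoxifen for 48 hours at a dose set by immunoblot, and assay promptly with treated controls. Because dendritic cells are an extrapolation, passage a spare induced culture and see whether the deleted allele declines. For the ELISA, use freshly deleted cells every time.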